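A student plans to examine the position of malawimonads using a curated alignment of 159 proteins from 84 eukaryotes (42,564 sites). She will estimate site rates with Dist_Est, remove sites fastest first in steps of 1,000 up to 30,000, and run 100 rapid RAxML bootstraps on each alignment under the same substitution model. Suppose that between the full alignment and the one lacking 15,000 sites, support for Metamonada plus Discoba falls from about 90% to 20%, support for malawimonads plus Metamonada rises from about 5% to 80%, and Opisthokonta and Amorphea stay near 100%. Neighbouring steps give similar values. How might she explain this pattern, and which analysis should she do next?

My first question is whether she is simply running out of information. Removing 15,000 sites discards about 35% of the alignment and leaves 27,564, although the share of substitutions lost is much larger, probably well over half. Opisthokonta and Amorphea staying near 100% shows that deep signal survives. More tellingly, exhaustion should scatter support among alternatives, whereas here one alternative climbs from 5% to 80%.

Could it be bootstrap noise? With 100 replicates, the sampling error near 80% is roughly four percentage points, against shifts of 70 to 75. Neighbouring steps agree too, although they share most of their sites. I can dismiss that.

So I have two conflicting signals. Fast sites have changed repeatedly over a billion years or more, and chance matches and shared compositional bias can outweigh their record of ancestry. Metamonads and discobids include long branches, which are prone to being drawn together this way. Slower sites should preserve the history better, although they can still be modelled poorly.

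I would therefore read Metamonada plus Discoba as a probable long-branch artefact of saturated sites, masking a moderately supported relationship between malawimonads and Metamonada. Next she should rank taxa by branch length and progressively remove the longest from the full alignment, keeping short-branched representatives of both metamonads and discobids, and track the same groupings. If the same switch occurs while the reference clades hold, that supports the explanation by a different route. She can then confirm the key trees under a site-heterogeneous model such as LG+C60 or CAT-GTR.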